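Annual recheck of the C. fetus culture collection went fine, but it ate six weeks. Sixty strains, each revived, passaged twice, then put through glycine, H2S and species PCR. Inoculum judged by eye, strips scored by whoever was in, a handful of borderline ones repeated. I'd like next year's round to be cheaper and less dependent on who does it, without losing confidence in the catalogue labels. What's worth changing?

The biggest saving is to stop retesting all sixty every year. Strains held at -80 °C change very little, and the main risks to your labels come from handling and passage.

- Keep an untouched master stock and separate working beads, with a backup in another freezer.
- Test twelve strains a year on a five-year rotation, plus any that have been rebanked, thawed or queried. Widen the check if a label proves wrong.
- Standardise the inoculum from 48-hour cultures with a densitometer, using about McFarland 1 and a fixed volume for glycine, with a glycine-free plate alongside. This should remove many borderlines.
- Photograph strips at three and five days against a reference card, and have two people score doubtful ones blind. Allow one repeat, then record the result as variable.
- Call H2S negative only at day five, because slow intermedius strains can look like biovar venerealis at three. Check subsp. venerealis strains that stay white by L-cysteine transporter PCR, which can also replace the wait.
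- Run fetus, venerealis and intermedius controls with each batch, plus uninoculated broth.
- Do the PCR from the revival plate, and drop the second passage if a few strains give the same results side by side.

If you can fund it, sequence each strain once. That gives you a reference for detecting swaps, which species PCR cannot do within C. fetus. Record genotype and phenotype separately, since they sometimes disagree.

If your quality system requires annual checks on everything, propose viability and PCR for all, with phenotyping on rotation. This year's results are your justification.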